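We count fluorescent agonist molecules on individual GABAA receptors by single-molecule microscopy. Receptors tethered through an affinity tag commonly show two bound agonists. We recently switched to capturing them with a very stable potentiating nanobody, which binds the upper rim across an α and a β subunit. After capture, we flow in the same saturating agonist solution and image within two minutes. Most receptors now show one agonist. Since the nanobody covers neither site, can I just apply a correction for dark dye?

Hold off on that correction, because one agonist may be the true count. Your capture step exposes each receptor to a potentiator before it meets agonist. By stabilizing the agonist-bound shape of the β subunit it touches, the nanobody may close that subunit's loop C over a vacant pocket. It need not cover the entrance to do so. The other β subunit's pocket would fill normally, leaving one molecule where you expected two.

Load the receptors with fluorescent agonist in solution, then capture them on the nanobody with agonist present throughout. Alongside, run your current protocol with the same dye batch, illumination and total agonist exposure.

If the second molecule returns only after preloading, that supports obstructed entry, since dark dye would affect both samples equally. Longer incubation of the capture-first sample may also raise its count. If both give one, consider competition, negative cooperativity or quenching by the new surface.

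Remote closure rests on sparse structural evidence, without measured entry rates, so run this control before adopting it as your explanation.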